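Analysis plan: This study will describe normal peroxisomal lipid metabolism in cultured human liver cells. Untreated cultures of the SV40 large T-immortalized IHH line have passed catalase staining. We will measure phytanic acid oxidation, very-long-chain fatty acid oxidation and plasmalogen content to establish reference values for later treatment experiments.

The proposed reference line, IHH, lacks PEX7, the receptor for peroxisomal targeting signal 2 (PTS2). Its α-oxidation and plasmalogens are therefore markedly deficient despite normal catalase import and β-oxidation. Because this evidence rests on one stock, we will stain ours for thiolase alongside HepG2, reading diffuse thiolase with punctate catalase as selective PTS2 failure. Reference values for α-oxidation will come from HepG2, and those for plasmalogens from control skin fibroblasts. HepG2 can be very low in plasmalogens and will qualify for that endpoint only if comparable to fibroblasts assayed alongside it.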